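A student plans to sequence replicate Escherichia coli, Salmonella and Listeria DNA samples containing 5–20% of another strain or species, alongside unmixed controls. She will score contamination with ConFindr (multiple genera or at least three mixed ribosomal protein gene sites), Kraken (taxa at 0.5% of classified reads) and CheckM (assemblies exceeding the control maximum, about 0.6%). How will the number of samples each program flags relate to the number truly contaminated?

The obvious expectation is that all three programs will flag fewer samples than are truly contaminated, with ConFindr coming closest. It looks for more than one allele in ribosomal protein genes that are normally single copy, so it can see a second strain as well as a second genus. Kraken assigns reads to taxa, and two strains of one species usually receive the same label. CheckM looks for extra copies of marker genes in an assembly, where similar strains tend to collapse into one consensus sequence.

That ranking could be misleading if the Kraken and CheckM cutoffs were so demanding that they discarded real signals. However, the contaminants make up 5–20% of the DNA, roughly ten to forty times Kraken's cutoff, so a distinguishable species in its database should pass comfortably. CheckM's cutoff sits at the top of the clean controls, and lowering it would start to flag unmixed samples. Both settings are already generous. Most misses will occur because the mixture produces almost no signal in what the program measures, which changing the threshold cannot repair.

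The expected ranking therefore holds. Given adequate coverage, ConFindr should flag nearly all mixtures of different genera and most mixtures of distinct strains, missing close relatives that differ at fewer than three of its sites. Kraken should flag mixtures of distinct species but miss most of those within a species. CheckM should detect foreign species when enough of their DNA assembles, doing better at 20% than at 5%, and will miss many strain mixtures. Controls should rarely be flagged, although CheckM's pass by definition. Each count should thus be at or below the true number, and ConFindr's lead will grow with the proportion of samples containing two distinguishable strains of the same species.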